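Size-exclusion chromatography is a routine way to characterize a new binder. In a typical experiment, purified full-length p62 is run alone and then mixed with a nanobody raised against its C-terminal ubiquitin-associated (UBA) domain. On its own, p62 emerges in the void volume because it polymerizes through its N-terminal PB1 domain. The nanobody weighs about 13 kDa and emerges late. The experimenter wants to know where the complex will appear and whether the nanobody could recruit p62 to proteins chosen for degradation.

Added mass suggests that the complex will stay in the void. However, a UBA nanobody can disrupt p62 oligomers despite an intact PB1 domain, making p62 elute much later. Run the assembly-defective K7A/D69A mutant as a marker, add excess nanobody to wild-type p62, and collect everything through the free-nanobody peak. Look on gels for full-length p62 near the mutant's position. If it moves there, a degrader built from this binder may clear only densely clustered targets. This behavior is known from one nanobody, so test each binder, however distant its epitope.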